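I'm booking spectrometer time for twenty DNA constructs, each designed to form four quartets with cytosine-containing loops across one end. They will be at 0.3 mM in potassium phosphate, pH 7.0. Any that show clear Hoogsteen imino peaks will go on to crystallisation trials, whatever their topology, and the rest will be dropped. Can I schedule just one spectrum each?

You will be observing protons close to bases that can change their charge, and that kind of exchange can broaden a signal out of sight. A loop cytosine pair resting on a quartet can conceal its four iminos at your pH, probably for this reason, so that four layers pass for three.

That only misleads when the decision depends on how many protons appear. Yours depends on whether any do. A construct that lost the capped quartet's signals would still show twelve Hoogsteen protons, and would advance just as one showing sixteen would. Book one spectrum per construct, look between about 10.5 and 12 ppm, and send the positives on to crystallisation.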